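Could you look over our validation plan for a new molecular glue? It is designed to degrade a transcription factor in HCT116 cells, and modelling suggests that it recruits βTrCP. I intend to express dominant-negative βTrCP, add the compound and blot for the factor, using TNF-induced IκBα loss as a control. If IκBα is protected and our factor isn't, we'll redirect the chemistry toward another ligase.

Dominant-negative rescue is the customary test, but a failure is too weak a basis for redirecting your chemistry. With Vpu, the construct can protect a control and overlook real βTrCP dependence, perhaps by disturbing the assay through side effects. I can't say whether your glue will share that problem, so check as follows.

First, add separate arms with MLN4924 (1 μM for 24 hours) and dominant-negative Cullin1 (100 ng per 35 mm dish). Run them with and without glue, keeping DMSO, empty-vector and IκBα controls. If both protect IκBα and neither protects your factor, look outside the SCF family first.

Rescue by either keeps βTrCP in play, although it doesn't identify the substrate receptor. In that case, disrupt both βTrCP genes together, sequence every allele and repeat the treatment. Then reintroduce βTrCP1 and βTrCP2 in separate lines. They are redundant for IκBα, but your compound could prefer one.

If degradation is mostly lost in the knockout and either paralog restores it, keep the chemistry aimed at βTrCP.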